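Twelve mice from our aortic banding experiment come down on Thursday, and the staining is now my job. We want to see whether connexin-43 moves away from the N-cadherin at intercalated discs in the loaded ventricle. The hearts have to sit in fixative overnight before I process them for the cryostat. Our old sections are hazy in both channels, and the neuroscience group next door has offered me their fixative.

I will make my own: 7.5 mL of 40% glyoxal plus 92.5 mL of PBS, giving 3%, with no acetic acid or ethanol. I will perfuse it after PBS and immerse overnight at 4°C. Brain versions of glyoxal fixative contain acid, which in heart can leave N-cadherin as faint as overnight paraformaldehyde does. The 9% glyoxal/8% acetic acid version also shrinks muscle. Acid is therefore something to test on spare tissue only. Published support is slim, so I will check disc contrast on a spare heart too.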